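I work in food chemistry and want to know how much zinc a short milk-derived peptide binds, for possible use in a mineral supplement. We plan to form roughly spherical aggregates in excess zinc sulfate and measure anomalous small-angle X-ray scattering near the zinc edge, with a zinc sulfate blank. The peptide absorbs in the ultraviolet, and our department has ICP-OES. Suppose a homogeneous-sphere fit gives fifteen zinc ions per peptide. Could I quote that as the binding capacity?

Check it against chemistry before you quote it. When a short lanthanide-binding peptide aggregates in excess terbium chloride, that same fit yields something like ten times too many ions per peptide. The X-rays register concentrated metal whether or not it is attached to anything, and the blank removes only the bulk solution's share. With just one metal-bearing component, the model puts the whole remainder on the peptide.

The effect and its correction are known for one peptide with lanthanide chloride, and they aren't established for your peptide with zinc sulfate. You can find out what your system needs as follows.

1. Make a single preparation and divide it in two.

2. Measure one half by scattering, subtract the blank, and obtain the homogeneous fit's zinc-to-peptide ratio.

3. Pellet the other half and wash it briefly. Dissolve it, measure zinc by ICP-OES and peptide by ultraviolet absorbance, and calculate the molar ratio.

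4. Compare the results. Agreement means the simple model is adequate for this count. A much larger fitted ratio suggests that it is overcounting firmly bound zinc.

In the second case, try the model that works for the lanthanides. Build the sphere from a peptide–metal complex, a peptide-free salt phase (zinc sulfate for you) and water. Fit the nonresonant, cross and resonant terms at once. Float the ions per peptide in the complex, the densities and volume fractions of the two solute phases, the particle concentration and the size distribution. Count only the zinc in the complex, and check that ratio against the pellet as well. Label it as a model estimate, because the fit can shift contributions between phases.

Let the split sample choose for you: keep the simple fit if it matches the pellet, and if it is far higher, set the fifteen aside and refit with the salt phase.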